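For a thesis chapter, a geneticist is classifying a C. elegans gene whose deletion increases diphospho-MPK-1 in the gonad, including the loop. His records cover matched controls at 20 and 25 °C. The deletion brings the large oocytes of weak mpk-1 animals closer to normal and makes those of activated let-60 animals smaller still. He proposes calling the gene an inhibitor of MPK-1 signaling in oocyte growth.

1. When is such a label unsafe?

It is unsafe when loop staining is the only support. Mutants lacking rskn-1 have that staining but interact genetically as though signaling were reduced. Ras-driven small oocytes are tied to early pachytene activation instead.

2. Does that concern apply here?

No. His deletion suppresses weak mpk-1 and enhances activated Ras, exactly as losing an inhibitor should.

3. How should he proceed?

He should use the label as proposed. It already names the output tested, which matters for disputed genes such as lip-1.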